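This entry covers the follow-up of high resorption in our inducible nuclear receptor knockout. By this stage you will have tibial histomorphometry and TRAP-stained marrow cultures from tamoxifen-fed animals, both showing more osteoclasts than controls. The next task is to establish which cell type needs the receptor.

Such data arise from cells that lost the receptor while every tissue around them was losing it too. Conditioning by those tissues can survive plating and might explain the entire culture result.

1. Isolate macrophages from tamoxifen-naive Cre-positive and Cre-negative mice, to exclude that conditioning.
2. Give half of each preparation 4-hydroxytamoxifen and half vehicle before RANKL, so their histories match.
3. Verify deletion, since failure would mimic no effect.
4. Claim an intrinsic role only if treatment raises osteoclast formation more in Cre-positive cells, because the drug can have effects of its own.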